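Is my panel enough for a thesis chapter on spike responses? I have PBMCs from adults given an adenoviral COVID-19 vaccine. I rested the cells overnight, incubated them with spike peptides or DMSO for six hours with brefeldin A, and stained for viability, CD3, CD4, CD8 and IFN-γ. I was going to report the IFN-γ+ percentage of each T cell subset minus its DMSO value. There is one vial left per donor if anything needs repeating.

Yes, your analysis is suitable, and you can keep those vials frozen.

A panel like yours runs into trouble when peptide stimulation lasts around 24 hours. By then, IFN-γ secreted by specific T cells has prompted MAIT, γδ and NK cells to produce it as well. The first two pass through a CD3 gate and inflate the count in a way that solvent controls cannot correct, so extra markers are needed to exclude them.

Your cells saw peptide for six hours, which is within the early period when the response comes from conventional T cells. Brefeldin A also restricts the secretion that would recruit neighbours. The overnight rest does not count towards stimulation time, because no peptide was present.

Go ahead and select live, single CD3+ lymphocytes, separate CD4 from CD8, and apply the same IFN-γ boundary to each donor's paired wells. For each subset, calculate 100 × IFN-γ+ events / parent events, then take peptide minus DMSO. Check that small responses rest on enough events, and state the incubation time in your methods.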